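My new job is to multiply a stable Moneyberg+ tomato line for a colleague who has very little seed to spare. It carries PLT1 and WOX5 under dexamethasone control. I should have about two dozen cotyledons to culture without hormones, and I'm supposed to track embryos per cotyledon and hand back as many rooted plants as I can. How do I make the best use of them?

My instinct is to induce every bit of tissue by pouring 10 µM dexamethasone plates. That would spend all my material on a carpet of globular structures that go no further. I need the smaller crop of embryos that alginate beads give, because those can turn into plants.

Could I just take the explants off the inducer after a week? That might work if long exposure is the trouble, but competition or too much PLT1 and WOX5 overall could also be responsible. A pulse is unproven in these tomato lines, and I haven't the seed to gamble.

So I need sterile 1.6% alginate, dropped in 10 µl volumes into excess 1% calcium chloride. The beads get upwards of an hour in liquid MS medium, followed by a soak in medium with 10 µM dexamethasone. I'll try two hours and write that down as a guess. Each cotyledon gets one on top, with no dexamethasone in the agar beneath.

I won't panic at sparse plates. I'll count cotyledonary embryos from week four and tell my colleague to expect shoots in roughly eleven weeks.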